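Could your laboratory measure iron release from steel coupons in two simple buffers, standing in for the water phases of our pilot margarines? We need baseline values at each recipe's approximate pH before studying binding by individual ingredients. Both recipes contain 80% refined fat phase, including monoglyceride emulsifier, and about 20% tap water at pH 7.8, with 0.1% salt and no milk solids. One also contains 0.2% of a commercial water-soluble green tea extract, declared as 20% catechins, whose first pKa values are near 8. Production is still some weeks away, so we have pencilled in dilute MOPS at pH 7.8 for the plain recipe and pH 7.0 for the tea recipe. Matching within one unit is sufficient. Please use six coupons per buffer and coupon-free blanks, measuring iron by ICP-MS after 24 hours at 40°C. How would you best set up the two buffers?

The plain recipe contains little that could move its water far from pH 7.8. Salt is neutral, refined fat and monoglycerides contribute little acid, and there are no milk solids. MOPS suits that range and binds iron weakly, while the blanks will reveal any iron it brings with it.

The tea recipe needs some arithmetic. A water-soluble extract at 0.2% of the product reaches about 10 grams per litre in the water phase. Two grams of that are catechins, or roughly 5 mM. With pKa values near 8, and a typical few millimolar of bicarbonate in the tap water, they would lower the pH to around 7. The pencilled value is thus reasonable for the declared ingredient, but it ignores the other 8 grams per litre.

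That remainder may be mostly neutral carrier, or it may include tea's own organic acids or an added acidulant. Citric acid at just 3% of the extract would supply nearly 5 milliequivalents per litre, enough to exhaust the alkalinity of many tap waters and bring the pH to around 5 or below. Mineral salts in the extract could soften that fall. Neither the label nor the water's starting pH reveals the balance, so an error well beyond one unit is credible.

Such an error would matter greatly. Near neutrality, released iron oxidizes and precipitates readily, whereas in acid the surface film dissolves more easily and more iron stays in solution. A baseline at pH 7.0 could be far too low, and the extra iron later seen with tea would be wrongly credited to binding by catechins.

Settling this does not require waiting for production. The plain buffer can be MOPS at pH 7.8, adjusted at 40°C. For the other, dissolve 1 gram of the actual extract in 100 ml of the appropriately salted tap water and measure its settled pH at 40°C. That reading should set the second buffer, using MOPS down to about 6.5 and MES or another weakly binding buffer of suitable range below it.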